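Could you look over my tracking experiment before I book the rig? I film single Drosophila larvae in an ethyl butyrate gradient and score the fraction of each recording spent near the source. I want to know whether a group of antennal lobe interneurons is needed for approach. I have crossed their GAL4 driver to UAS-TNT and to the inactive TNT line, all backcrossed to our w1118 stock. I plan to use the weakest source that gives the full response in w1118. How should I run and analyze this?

Add larvae carrying active TNT without a driver, and choose a source concentration at which they approach normally. The active strain can apparently weaken attraction by itself, even at a dose that saturates the wild-type response. Your two crosses would attribute that loss to the interneurons. Backcrossing keeps the insertion, and inactive TNT cannot mimic a leak of active protein. Normal speed in your tracks would not exclude poor smelling either.

1. Keep your two crosses, and also cross each TNT line to w1118.

2. Track the three controls, meaning driver with inactive TNT and both driverless groups, at several source concentrations. Fix the lowest at which all three approach strongly and similarly before you film any silenced larvae. Your planned dose can stay if it passes.

3. Interleave all four genotypes in every session. Each separately tested larva contributes one score, and the pilot's scatter can guide your sample size.

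4. Fit a two-way ANOVA on driver presence and TNT form. In post-hoc tests, silenced larvae must score below both driver with inactive TNT and active TNT alone.

5. Report (driver with active − driver with inactive) − (active alone − inactive alone), with its confidence interval. This is the loss beyond what the strain produces.

6. Check that an unrelated driver with active TNT leaves approach intact, and confirm the finding without TNT if you can.

If active TNT lowers the score just as much without the driver, you have not shown a role for these interneurons. If both comparisons pass, claim a requirement for that gradient only, since other concentrations may recruit other pathways.

The evidence for this strain effect comes from one odorant and assay, and its cause is unproven. Your pilot will tell you whether it occurs with ethyl butyrate on your rig.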